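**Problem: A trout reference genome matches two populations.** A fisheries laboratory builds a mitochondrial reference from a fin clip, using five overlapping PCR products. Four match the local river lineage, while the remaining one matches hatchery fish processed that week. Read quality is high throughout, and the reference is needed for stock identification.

The ancestry switches where a PCR product ends, which in nonrecombining mtDNA points to exchanged samples. Although the lone product is usually at fault, this fish could carry hatchery mtDNA and have four foreign products. Confirming only the hatchery segment would leave those unchallenged.

Amplify afresh from the original fin extract, sequencing that entire segment with its overlaps and diagnostic sites in at least one river-type segment. If both read as river, replace the whole odd segment. If both read as hatchery, redo the genome. Continued disagreement calls for checking contamination and nuclear copies.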